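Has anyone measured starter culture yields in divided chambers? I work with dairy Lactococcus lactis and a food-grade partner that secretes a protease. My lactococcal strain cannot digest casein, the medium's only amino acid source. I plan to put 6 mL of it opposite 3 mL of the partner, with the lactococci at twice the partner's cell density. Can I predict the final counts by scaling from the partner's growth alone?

Scaling is unsafe because it assumes the partner grows equally well whoever shares its medium. Your lactococci can remove peptides that the partner needs to multiply and make more enzyme.

Start by counting across both chambers. Divide non-producer density times volume by the sum of that product for both organisms. You get (2 × 6) / (2 × 6 + 1 × 3) = 0.8. In Bacillus living on protein, this fraction can leave both sides without measurable growth. Equalising your densities would give two thirds, and also swapping chambers would give one third.

Do not borrow the Bacillus threshold, though. Different labs find different outcomes, including mixtures that finish late at full yield or exceed pure producers.

Choose one orientation and inoculate fractions from zero to 0.8 at three casein concentrations. Count both populations until each mixture stops increasing, then compare total cells. Include the partner facing uninoculated medium to account for dilution, and repeat with free amino acids to check that the pair can grow together when digestion is unnecessary.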